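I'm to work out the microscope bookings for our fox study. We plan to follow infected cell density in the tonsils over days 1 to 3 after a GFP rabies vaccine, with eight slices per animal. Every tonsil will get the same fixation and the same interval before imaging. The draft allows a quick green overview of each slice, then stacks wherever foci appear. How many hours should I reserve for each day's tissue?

Unequal storage would be anyone's first worry, but the fixed interval takes care of it. What bothers me is that both my workload and our result rest on a signpost staying visible as the infection gets older. If it dims while the cells remain, late samples look emptier than they are, and I end up budgeting for only the visible part.

Our signpost is GFP. In fox tonsil it tracks nucleoprotein on day 1, whereas from day 2 some cells loaded with nucleoprotein aren't green, probably because GFP doesn't last as long. Timings based on green foci could leave me short of hours for the later animals, and the counts would overstate clearance.

I'll schedule around nucleoprotein as the definition of infection, with GFP noted afterward. That means adding antibody staining before every session, tiling overviews at 561 nm for Alexa 568, and taking sequential stacks at 405, 488 and 561 nm. Unvaccinated and secondary-only slices need slots too. With no known figure for the non-green fraction, I'll book generously, time the first stained animal from each day, and set that day's remaining hours from its nucleoprotein foci.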